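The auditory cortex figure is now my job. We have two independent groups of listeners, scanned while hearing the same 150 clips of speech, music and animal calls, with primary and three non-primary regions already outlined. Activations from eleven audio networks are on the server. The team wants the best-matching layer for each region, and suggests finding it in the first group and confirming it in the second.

Even near-perfect replication would leave me uncertain, because both groups would share my scoring rule. Regression reweights units and representational similarity analysis (RSA) doesn't, so each could repeat its own, different answer. I'll run both in both groups.

For ridge regression on time-averaged activations, I'll divide held-out r² by the product of the measured and predicted responses' reliabilities, then take each listener's median best layer per region. For RSA, I'll rank-correlate layer and region dissimilarities, defined as one minus Pearson correlation for each clip pair, and evaluate the winner on unused clips.

Keeping networks that beat a spectrotemporal filterbank, I'll average depth, (index − 1)/(number of layers − 1), across listeners. What matters most is whether depths across network-region pairs correlate as well between metrics as between groups. A large shortfall means the metric is shaping the answer, while poor replication means noise.

I'll plot primary against non-primary depth for each metric, run paired signed-rank tests across networks, and check that shuffling weights within layers erases any ordering. Disputed layers get labelled by metric. If only the ordering survives both, that is our finding, and it won't prove shared computation.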